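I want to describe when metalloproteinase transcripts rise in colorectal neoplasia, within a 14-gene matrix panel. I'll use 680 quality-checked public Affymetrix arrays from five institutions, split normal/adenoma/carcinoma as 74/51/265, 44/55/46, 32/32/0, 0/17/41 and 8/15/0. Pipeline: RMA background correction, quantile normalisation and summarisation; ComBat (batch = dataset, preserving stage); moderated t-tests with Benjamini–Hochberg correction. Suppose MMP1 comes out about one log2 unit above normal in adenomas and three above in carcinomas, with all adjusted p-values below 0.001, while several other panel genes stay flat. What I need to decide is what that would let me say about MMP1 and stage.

I could say that MMP1 transcript levels are already raised in adenomas, at about twice normal, and are higher still in carcinomas, at about eight times normal or four times the adenoma level.

Uneven stage proportions would undermine this if institution and stage were inseparable. Here every dataset contains at least two stages, and the two largest contain all three, so stage differences can be estimated within institutions. The imbalance may make p-values after ComBat somewhat optimistic, but is unlikely to create shifts this large, and the flat genes argue against a general offset. Averaged across these tissues, the rise is present before invasion, with the larger step between adenoma and carcinoma.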